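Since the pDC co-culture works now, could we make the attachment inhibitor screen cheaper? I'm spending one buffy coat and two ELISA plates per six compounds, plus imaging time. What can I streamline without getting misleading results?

Yes. The biggest saving is to screen at one concentration with one ELISA readout, keeping dose responses and imaging for hits. I'm assuming your main readout is IFN-alpha.

1. Shrink the culture first. Compare your current pDC number with a half and a quarter of it, aiming for about 10,000 in 100 µL. Keep the partner cell density constant, since contact matters, and use the smallest number that clearly separates vehicle from a known blocker.

2. Test each compound in duplicate at one high, nontoxic concentration, on two donors. Twenty compounds plus controls and standards then fit on one ELISA plate per donor. Advance anything giving roughly 50% inhibition in either, and follow up clear increases too. Heparin can raise both contacts and interferon with HTLV-1-infected cells, possibly by bridging them to pDCs, though other systems may differ.

3. Coat your own plates using a matched antibody pair. Half-area plates halve the reagents again. Find each donor's dilution on a spare strip first, because saturated wells hide changes in either direction, and freeze the remaining supernatant for other cytokines.

4. Confirm hits with a dose response on three donors, and image only those. Check viability and counterscreen against a soluble agonist such as R848, because a compound that kills or silences pDCs looks just like an attachment inhibitor. If the partner cells are infected, check that replication is unchanged too, and measure transmission separately, since it need not track interferon.

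5. If isolation is the main expense, try frozen PBMCs at about 300,000 to 500,000 per well, so one buffy coat covers several runs. Freezing can weaken pDC responses, so compare them with fresh cells first. If the signal suffers, stay with fresh pDCs and batch more compounds per donor.

Keep vehicle, unstimulated co-culture and a reference blocker on every plate, and normalise within each donor. Don't rely on free-virus binding to choose that blocker or prescreen compounds, because virus in a cell-surface matrix may be shielded from competition. Don't pool donors, since that hides their variation and can introduce alloreactivity.

Before switching, rerun six compounds you've already tested, including a weak inhibitor and an inactive one. If the cheaper format still picks up the weak one, go ahead.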